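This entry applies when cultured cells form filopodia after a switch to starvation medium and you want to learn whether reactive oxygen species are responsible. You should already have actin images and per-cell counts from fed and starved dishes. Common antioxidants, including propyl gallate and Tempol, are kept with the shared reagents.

1. Starve cells with and without 60 µg/mL catalase. This is the key test, because suppression implicates extracellular H₂O₂.
2. Give fed cells H₂O₂ for two hours to see whether it reproduces the response. Use 0.2 mM for U2OS, and titrate for other lines.
3. Never exclude oxidants because propyl gallate fails to inhibit. At 20 µM it increases filopodia in starved U2OS cells, probably by converting superoxide into the signal, H₂O₂. Tempol could behave similarly.
4. Repeat any propyl gallate treatment with catalase present, because cancellation ties the increase to peroxide.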